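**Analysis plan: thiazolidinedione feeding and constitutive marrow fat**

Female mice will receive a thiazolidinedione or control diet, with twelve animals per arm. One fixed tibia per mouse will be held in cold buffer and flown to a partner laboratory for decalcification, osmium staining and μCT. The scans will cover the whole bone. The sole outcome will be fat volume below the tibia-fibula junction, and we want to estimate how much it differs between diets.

**Eligible bones.** Osmium-stained tibiae sometimes have a ruptured cortex in the proximal shaft. In females with drug-expanded marrow fat, such bones give low proximal and total readings, and studies of those outcomes should draw their conclusions from intact bones. Our only outcome lies below the junction, where these bones show no detectable loss. A proximal rupture, whatever produced it, will therefore not be grounds for exclusion. Storage and shipping do not alter this choice.

**Measurement and comparison.**

1. Scans will be coded so that the analyst does not know the diet. Acquisition and reconstruction settings will be the same for all bones.
2. Each scan will receive the ordinary cross-sectional quality check, confirming that the distal segment is complete, undamaged and free of movement artefacts. Any proximal break will simply be noted.
3. The analyst will locate the tibia-fibula junction and outline the marrow space from there to the distal end, using the same landmarks throughout.
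4. Stained fat will be segmented with one threshold for the whole study. Volume will equal the number of selected voxels multiplied by the volume of one voxel.
5. Once the measurements are final, the code will be opened. The diets will be compared by Welch's t test, with the mouse as the experimental unit.
6. The report will give individual values, the number of bones per arm, and the difference in means with its 95% confidence interval.

**Interpretation.** The finding will be described as an effect on distal marrow fat. We will make no claim about the upper shaft or the whole tibia, since a sound distal reading cannot vouch for either.

**Decision.** Every tibia with a usable distal scan will enter the standard two-group comparison, regardless of the state of its proximal cortex.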